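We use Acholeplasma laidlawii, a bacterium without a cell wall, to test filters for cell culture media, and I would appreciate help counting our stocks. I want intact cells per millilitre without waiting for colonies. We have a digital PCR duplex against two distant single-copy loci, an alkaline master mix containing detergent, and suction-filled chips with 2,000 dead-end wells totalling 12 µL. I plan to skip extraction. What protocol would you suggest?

Keep the cells away from that mix until they are in the wells. Detergent can rupture their exposed membranes, and in a premix the released fragments would disperse, making cells look like free DNA. Adding the cells last would only limit the contact time.

First check that your broth permits PCR and that a second loading does not displace the first. Dilute the stock in broth to about 0.1 cells per well and load 2.5 µL alone. Follow with 8 µL of assay mix containing 5 µL of 2x master mix. Apply oil immediately, heat for 10 minutes at 95°C, and cycle. Rupture now keeps both loci in one well.

Calculate cells per well as ln[q0/(qA × qB)], where qA, qB and q0 are the fractions negative for A, B and both. Scale by well count and dilution, and divide by the millilitres of suspension those wells received.

This approach comes from gonococci, so validate it for Acholeplasma against plated dilutions, with a premixed sample for comparison. Remember that a clump will count as one cell.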